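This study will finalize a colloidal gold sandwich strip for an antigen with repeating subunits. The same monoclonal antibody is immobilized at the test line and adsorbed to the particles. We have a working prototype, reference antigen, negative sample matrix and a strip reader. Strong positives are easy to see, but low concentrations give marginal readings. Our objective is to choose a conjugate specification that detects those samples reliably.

The primary analysis will map signal against antibody per particle and conjugate per strip jointly. Simply increasing either could weaken the line, because detector binds first and may cover the epitopes needed for capture. A stable, washed conjugate and a multivalent antigen do not exclude this.

We will assume no direction. Evidence for masking is limited, and laboratories get differing results. Some assays do best around optical density (OD) 0.5, while others benefit from more gold until background restricts them to OD 4–6. These steps will establish how ours behaves.

1. We will titrate antibody onto OD 1 gold and add salt. The minimum stabilizing loading will be the smallest amount keeping A540/A620 near its unaggregated value of about 3.
2. We will make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that minimum and examine their spectra for aggregation.
3. Every conjugate will be tested at OD 0.5, 1, 2, 4, 6 and 8 in an identical volume, with levels added as necessary to bracket both prototype settings. We will record nominal antibody per strip as loading (µg/mL at OD 1) × OD × volume (mL).
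4. Each combination will be run at least in duplicate with blanks and positives, including a weak positive in real matrix. We will plot line intensity and background across the grid.
5. We will select the stable combination giving the strongest weak-positive line with clean blanks. If it falls on an edge, we will expand the range. Any remaining shortfall will prompt trials of more capture antibody or another running buffer.
6. Fading with increasing detector at constant antigen will be read as suggesting masking. Strengthening on sample dilution will instead suggest the classical hook or matrix interference.
7. We will compare the prototype and selected formulation using replicated serial dilutions, since a darker line alone does not establish a better detection limit.

The final specification will state loading, OD and volume together and will apply only to this target.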